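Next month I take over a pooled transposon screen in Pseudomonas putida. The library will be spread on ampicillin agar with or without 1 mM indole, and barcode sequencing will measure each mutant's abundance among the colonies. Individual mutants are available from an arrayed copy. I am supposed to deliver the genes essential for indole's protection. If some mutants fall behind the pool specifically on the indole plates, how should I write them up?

However deeply I sequence, I'm still sampling one indole concentration. In P. aeruginosa on ampicillin agar, losing oprM, mexB or ampC removes protection at one concentration while leaving it at another. I can't assume that carries over to my P. putida pool, but if it does, my list will include dispensable genes.

So I'll pull one hit and the parent, and find ampicillin doses that suppress them strongly and about equally. I'll spot dilutions on 0, 0.25, 1 and 2 mM indole, with and without ampicillin. I'll stay on agar, because in P. putida broth inhibitory concentrations can stay unchanged despite protection on plates. Indole vapour protects this species too, so each concentration gets its own container.

At 24 hours I'll divide counts with antibiotic by counts without, looking for a reproducible gain over zero indole. A gain at 1 mM means I should match inhibition for the other hits. A gain only elsewhere means I titrate them all. With a gain in the parent alone, I'll add 0.05, 0.1 and 0.5 mM.

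I'll report hits as candidates, and call one essential within my range only when every dose fails and putting its gene back restores protection.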